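When purified vimentin is assembled with zinc, fixed negative-stain electron microscopy (EM) shows only scarce, heterogeneous material. Reading such grids as evidence of poor assembly is unsafe. Zinc makes vimentin associate reversibly in solution, and on a glass slide it produces long, thick fibres visible by light microscopy.

Assemble the protein on a slide and image it unwashed. This reveals fibres that EM does not show, although it cannot resolve their internal packing.

1. Place 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT on a glass slide.
2. Add 5 µL of 5 mM ZnCl2 (2.5 mM final; 500 µM also works), mix with the tip and add a coverslip.
3. After 15 minutes at room temperature, image by differential interference contrast.
4. To confirm that the fibres contain protein, label 17 µM vimentin with a tenfold molar excess of FITC for 15 minutes. Desalt, mix 1:4 with unlabelled protein, assemble as above and image by fluorescence.
5. To stain for zinc, add 1 mM Zinquin acid before the coverslip (excitation 351/364 nm, emission 450–520 nm). Zinquin detects both free and bound zinc. On a parallel slide, let fibres form, then add the chelator TPEN at 2 mM before Zinquin. TPEN disorganizes the fibres and reduces the signal.
6. Separately, incubate vimentin with 500 µM ZnCl2 for 1 hour, spin at 100,000 g for 30 minutes at 4 °C, and compare pellet and supernatant. Both filaments and aggregates pellet, so this measures association rather than shape.

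One possible explanation for the sparse grids is that the fibres adsorb poorly or are lost during blotting and washing. Alternatively, glass, mixing or coverslip shear may draw irregular aggregates into fibres. Pelleting detects association whichever explanation is right.

This behaviour is established for recombinant Syrian hamster vimentin in low-salt buffer. EM works well for the regular filaments induced by NaCl or MgCl2. With untested buffers, cations or intermediate filament proteins, assume neither fibres nor failed assembly from a sparse grid, and look on a slide.

If your system differs, include a protein-free slide with the same buffer and cation. Fibres there indicate precipitate or debris.

By default, assess zinc-induced assembly by on-slide light microscopy backed by pelleting, and keep EM for NaCl- and MgCl2-induced filaments.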